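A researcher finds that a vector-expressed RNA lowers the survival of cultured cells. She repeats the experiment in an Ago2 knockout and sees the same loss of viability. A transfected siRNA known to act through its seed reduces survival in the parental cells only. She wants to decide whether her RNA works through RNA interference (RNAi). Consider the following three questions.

**1. Has she excluded RNAi?**

No. She has shown only that Ago2 is unnecessary in these cells. Seed-based repression requires no slicing, so other Argonautes can perform it. Expressed shRNAs may remain effective in the very knockout that blocks a transfected siRNA.

**2. Which experiment would make the knockout informative?**

She should express at least two known seed-acting shRNAs and a scrambled control, using vectors, selection and timing comparable to those for her RNA. She should confirm expression and compare each construct with its negative control within each genotype. Because laboratories report mixed outcomes, this also checks whether delivery matters in her system.

**3. How should she interpret it?**

She should examine the shRNAs first. If the knockout protects against them but not against her RNA, she has evidence against RNAi. If they still reduce survival, her RNA's persistence supports neither conclusion. She should then remove more Argonautes, repeat the controls and measure Ago4, since even cells lacking Ago1, Ago2 and Ago3 may retain RNAi.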